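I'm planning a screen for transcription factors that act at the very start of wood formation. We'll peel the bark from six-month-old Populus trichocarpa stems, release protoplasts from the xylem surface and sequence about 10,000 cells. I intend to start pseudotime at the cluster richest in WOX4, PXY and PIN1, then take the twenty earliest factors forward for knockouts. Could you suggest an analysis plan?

Test that starting cluster first. It may be ray parenchyma, in which case the ray lineage would run backward and your shortlist would favor ray regulators. Evidence for this mix-up is slim and labs' results differ, so let your own cells decide.

Score photosynthesis and meristem-initiation genes against the other clusters. High photosynthesis alone means putative rays, so root elsewhere. High meristem expression with low photosynthesis supports a candidate origin. If possible, also correlate cells with whole transcriptomes of microdissected rays, vessels and fibers. Leave ambiguous trajectories unrooted, and rank factors once an origin passes.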